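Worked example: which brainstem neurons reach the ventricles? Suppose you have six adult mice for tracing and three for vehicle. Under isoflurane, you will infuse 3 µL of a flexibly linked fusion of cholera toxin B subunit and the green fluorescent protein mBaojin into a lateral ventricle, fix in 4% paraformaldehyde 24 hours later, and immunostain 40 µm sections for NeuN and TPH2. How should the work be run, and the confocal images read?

The non-toxic B subunit binds GM1 ganglioside on neuronal membranes, is internalised and travels back to the cell body. Delivered into cerebrospinal fluid, it labels neurons with processes at the ventricular surface, even when their somata lie some distance away. Could the attached protein prevent this? It would have to obstruct assembly or binding, which is unlikely for a monomeric tag on a flexible linker. Its fluorescence should also survive ordinary paraformaldehyde fixation.

Infuse stereotaxically over roughly ten minutes, and leave the needle in place for several more to limit reflux. At 24 hours, perfuse, post-fix and cut serial sections, confirming that the track enters the ventricle. Detect NeuN and TPH2 with red and far-red secondary antibodies. Collect channels sequentially as z-stacks, using identical settings for all mice and the vehicle group to set the green threshold.

Expect green along the ventricular lining and in brainstem somata, particularly around the dorsal raphe, whose serotonergic axons run over the ventricular walls. Green cytoplasm around a NeuN-positive nucleus identifies a traced neuron, and TPH2 in the same cell identifies it as serotonergic. Green lining cells lacking both markers are probably ependymal. Judge overlap in single optical planes, count at matched anatomical levels, and report the TPH2-positive fraction per mouse, giving six replicates.

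Read the traced neurons as cells with processes in or immediately beside the cerebrospinal fluid.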